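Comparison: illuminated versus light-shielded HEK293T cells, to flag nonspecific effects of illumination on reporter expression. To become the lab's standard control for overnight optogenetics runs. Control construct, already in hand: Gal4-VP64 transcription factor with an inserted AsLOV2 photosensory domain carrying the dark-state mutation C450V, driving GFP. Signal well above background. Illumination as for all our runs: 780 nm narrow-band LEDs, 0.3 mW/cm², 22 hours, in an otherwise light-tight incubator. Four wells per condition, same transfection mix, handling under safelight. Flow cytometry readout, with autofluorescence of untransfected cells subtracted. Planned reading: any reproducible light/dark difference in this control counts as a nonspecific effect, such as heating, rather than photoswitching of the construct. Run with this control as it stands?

The cytometer registers GFP accumulated per cell, so a light/dark difference could come from anything that alters its production, loss or fluorescence. My planned reading holds only if the construct itself cannot respond to these LEDs.

I shouldn't rely on the mutation alone for that. C450V removes the cysteine that forms the flavin adduct, but the flavin is still bound. Cysteine-free LOV domains can be photoreduced to a neutral semiquinone, which can trigger much the same conformational change. Over 22 hours of blue light, my supposedly dead control might switch, although labs have had mixed results on that.

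That route needs an absorbed photon, though, and I'm using 780 nm. Oxidized flavin stops absorbing at around 500 nm, and even the semiquinone has faded by about 700 nm. A narrow-band LED's tail might extend a few tens of nanometres, nowhere near the blue-green light needed to start photoreduction. Two-photon excitation requires intensities many orders of magnitude above 0.3 mW/cm². The total dose is about 24 J/cm², but that cannot drive a pigment that doesn't absorb it.

Could other light reach the flavin? The incubator is light-tight, and both arms share the safelight handling, so that shouldn't separate them. Could the readout itself create a difference? GFP doesn't absorb at 780 nm either, so direct bleaching is out, and with signal well above background, a modest shift in autofluorescence would count for little. The shared transfection mix removes preparation differences.

Could a real nonspecific effect go unseen? The reporter is clearly active, so there is signal to lose, and it accumulates throughout the exposure. A brief disturbance might leave no trace, but sustained effects on expression are what I want to flag. Warming from the LED hardware would count, even if it acted through the construct's folding, because that is still not photoswitching.

I'll run the control as it stands and read any reproducible difference under this 780 nm illumination as nonspecific.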